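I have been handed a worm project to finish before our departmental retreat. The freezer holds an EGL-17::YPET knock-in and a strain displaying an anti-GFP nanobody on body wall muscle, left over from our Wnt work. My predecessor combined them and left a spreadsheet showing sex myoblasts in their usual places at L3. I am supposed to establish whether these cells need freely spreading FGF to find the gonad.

I cannot interpret that spreadsheet without seeing ligand on muscle. Success with Wnt guarantees nothing, because this trap can miss EGL-17 even with a suitable tag. If the muscles are blank, I will express the receptor isoform EGL-15(5A) there from the myo-3 promoter and check that ligand now collects on them. I should expect only about half the myoblasts to be misplaced, since a little FGF can suffice. I therefore also need to measure depletion directly, comparing only correctly positioned cells in stage-matched sink and control worms, so that distance cannot explain dimmer cells.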